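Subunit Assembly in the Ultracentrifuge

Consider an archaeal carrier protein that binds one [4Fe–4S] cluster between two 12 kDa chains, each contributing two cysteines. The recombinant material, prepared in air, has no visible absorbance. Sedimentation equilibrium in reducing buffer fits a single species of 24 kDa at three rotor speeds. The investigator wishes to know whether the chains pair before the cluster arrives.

The fit establishes a mass but cannot reveal what joins the chains. Zinc acquired during expression can occupy the vacant cysteines, adding no color and surviving reduction. An entire preparation of an intrinsically monomeric protein may therefore sediment as a dimer.

Three tests are needed. First, strip metals overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. Exchange treated and untreated samples into degassed, reducing buffer and centrifuge them at equal concentrations. A halved mass implicates a metal bridge. Second, replace the bridging cysteines with alanine and confirm folding by circular dichroism. A variant that is monomeric regardless of chelation locates the bridge. Third, reconstitute the chelator-free protein anaerobically with iron, sulfide and DTT. Cluster absorbance should sediment with the dimer, while the variant remains monomeric.

Agreement supports a monomer that pairs upon cluster binding. A dimer that withstands both mutation and verified metal removal probably has a true protein interface. Evidence for the artifact is narrow and the metal inferred, so elemental analysis before and after stripping is advisable.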